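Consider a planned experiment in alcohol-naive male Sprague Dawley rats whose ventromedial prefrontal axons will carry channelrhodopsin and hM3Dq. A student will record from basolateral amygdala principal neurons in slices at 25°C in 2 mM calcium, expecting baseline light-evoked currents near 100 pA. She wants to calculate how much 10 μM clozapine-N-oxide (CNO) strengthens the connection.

The mean evoked current is approximately I = Npq, where N counts release sites, p is release probability, and q is the current per vesicle. A receptor's ability to excite cell bodies does not require any of these to increase. Indeed, terminal hM3Dq can bring this current down to about two thirds of baseline. Reduced release is the likely explanation, but the calculation does not depend on it. Since labs obtain different results, she must measure the sign.

1. Let B be the mean over five stable baseline minutes and C the mean over the final five minutes in CNO. Percentage change is 100 × (C − B)/B.
2. Assume that a receptor effect H multiplies a background factor D, covering rundown and off-target action. Then C/B = HD.
3. Assume that interleaved, identically timed receptor-free slices share D. For them, C/B = D.
4. Dividing the first ratio by the second gives H, with values below one indicating suppression.

She should accept the treatment as activation only if controls hold steady and H is reliably above one.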